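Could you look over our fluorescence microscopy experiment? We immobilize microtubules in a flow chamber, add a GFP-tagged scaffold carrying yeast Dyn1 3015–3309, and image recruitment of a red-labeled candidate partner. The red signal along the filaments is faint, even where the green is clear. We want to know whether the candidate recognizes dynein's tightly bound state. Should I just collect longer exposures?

Change the construct first. Yours behaves as the weak 89:82 stalk register, which can recruit less partner even at equal microtubule occupancy. Longer exposures cannot correct that.

Join Dyn1 3097–3220 to the coiled-coil helices of seryl-tRNA synthetase without flexible linkers. If your candidate needs the stalk, use 3019–3309, whose four-residue difference gives the 85:82 register, and cross-link it through K3077C/A3250C. Leave reductants out of that version's imaging buffer.

Verify microtubule affinity, then titrate the old and new fusions at fixed candidate concentration, plotting red against green intensity along the filaments.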